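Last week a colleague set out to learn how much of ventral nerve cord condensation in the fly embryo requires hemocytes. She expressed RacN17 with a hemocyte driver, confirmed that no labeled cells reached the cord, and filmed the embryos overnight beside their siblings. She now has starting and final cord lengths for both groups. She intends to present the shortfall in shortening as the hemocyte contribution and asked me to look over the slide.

Hemocytes stranded in the head by RacN17 go on depositing collagen IV there. Such embryos develop herniated guts and deformed cords, and they condense less than embryos with no hemocytes, so her slide would overstate the requirement. She should eliminate the cells with a serpent allele that prevents their formation, then stain at stages 13–14 and later to confirm their absence, head included. Dependence is 1 − S(depleted)/S(control), where S is the fraction of initial length lost. Evidence for the bias comes from few embryos, but filming both genotypes together would let her check it.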